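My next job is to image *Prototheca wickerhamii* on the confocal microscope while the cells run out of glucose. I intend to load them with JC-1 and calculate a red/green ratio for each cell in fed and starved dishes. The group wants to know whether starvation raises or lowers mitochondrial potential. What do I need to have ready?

A dye ratio gives direction only when a depolarizing control moves it the right way. By flow cytometry, CCCP can raise the JC-1 ratio in one strain of this alga, and I cannot assume imaging escapes that. I will therefore image vehicle and CCCP dishes in every session. A clear fall with CCCP, in a session with intact cells and no interfering fluorescence, lets me read starvation conventionally. Without it, the dye may not reflect potential, so I will not reverse the scale. I will report at most a possible mitochondrial perturbation of unknown direction.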